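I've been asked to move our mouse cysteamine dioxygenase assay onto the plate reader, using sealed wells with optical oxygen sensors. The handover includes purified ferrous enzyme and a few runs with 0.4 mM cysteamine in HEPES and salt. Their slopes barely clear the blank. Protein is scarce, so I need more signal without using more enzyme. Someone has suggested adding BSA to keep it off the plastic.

BSA inhibits this enzyme, so I'll leave it out. What I should change is the solvent. My cysteamine is well below KM, where the slope follows kcat/KM, and 55% glycerol should raise that about sevenfold. It seems to help the substrate grip the ferrous iron with both its sulfur and its nitrogen. A splash of glycerol would hardly help, and sucrose or PEG-200 would slow things down.

Per final milliliter, I need 688 µL of 80% glycerol, with HEPES at 20 mM, pH 8, and NaCl at 50 mM. I'll deduct whatever glycerol comes with the protein. I must mix well and equilibrate with air at 25 °C, then add enzyme and fresh cysteamine, seal, and use only the early slope.

There isn't much evidence behind this, so my first plate will compare 0, 40 and 55%, each with its own oxygen calibration and enzyme-free wells. I'll also check hypotaurine, since lost oxygen needn't mean product. Whichever level wins goes into every later well.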